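How can a large change become invisible? Suppose an enzyme binds one protein complex in a hundred and strips a subunit from half of those. Collect all the complexes, and the loss is just half a percent. Collect the enzyme's own, and it is obvious. Unaffected material dilutes an effect.

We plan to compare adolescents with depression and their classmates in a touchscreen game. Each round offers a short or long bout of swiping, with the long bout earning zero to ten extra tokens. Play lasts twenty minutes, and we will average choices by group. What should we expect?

This average also covers members that may not respond, and so may understate the change in those that do.

| Protein assay | Game |
|---|---|
| All complexes | Whole group |
| Unbound complexes | Players always choosing long |
| Remodelled fraction | Players weighing the tokens |

If more patients always choose long, expect apparent keenness at zero tokens and an understated deficit at ten.

Among adults doing grip tasks, always-hard responding can be about three times as common in patients. Reports conflict, so check whether it applies here. Count these players by group, and don't assume that a mixed model handles them. Isolating the responsive fraction is insufficient here, because you select it by the outcome. Report the comparison both with and without them.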